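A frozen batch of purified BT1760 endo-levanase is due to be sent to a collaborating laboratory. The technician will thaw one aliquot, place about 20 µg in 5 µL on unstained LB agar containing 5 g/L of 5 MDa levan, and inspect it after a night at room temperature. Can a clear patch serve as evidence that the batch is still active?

The drop contains about 20 µg of purified enzyme, and that dose determines how to read the plate.

The protein is all delivered at once and diffuses outward, so the levan beneath the drop receives the greatest exposure. Under these conditions, active BT1760 produces a clear centre with a turbid rim overnight. The idea that the rim reflects partial digestion and the centre further digestion is a likely explanation, and it is the only assumed step. The test rests on the known appearance.

Clearing can fail as a criterion when the enzyme comes from spotted E. coli, since an active culture may only cloud the agar. No culture is being judged here. It follows that a batch with its usual activity should clear the centre, and that failure to do so is a reason to hold the shipment. The result shows activity without measuring its rate, which would require initial reducing-sugar release.

The technician should spot the aliquot beside an equal volume of buffer and send the batch if only the enzyme spot has a clear centre.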